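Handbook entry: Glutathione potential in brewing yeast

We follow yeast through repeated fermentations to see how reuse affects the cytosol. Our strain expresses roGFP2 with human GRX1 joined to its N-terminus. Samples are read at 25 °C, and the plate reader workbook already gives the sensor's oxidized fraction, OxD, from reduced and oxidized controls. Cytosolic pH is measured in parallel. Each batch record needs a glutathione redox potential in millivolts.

1. Use the fusion's midpoint, about −290 mV. Although glutaredoxin is a catalyst, attaching it changes the sensor protein, so the customary −280 mV would read about 10 mV too oxidizing.
2. When possible, titrate fused and free sensor together in degassed DTT redox buffers at pH 7.0 and adopt your fitted value, because evidence for the shift is limited.
3. For OxD between 0.1 and 0.9, where readings are reliable, calculate E = midpoint + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7).
4. Record the midpoint and pH so that others can compare values.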